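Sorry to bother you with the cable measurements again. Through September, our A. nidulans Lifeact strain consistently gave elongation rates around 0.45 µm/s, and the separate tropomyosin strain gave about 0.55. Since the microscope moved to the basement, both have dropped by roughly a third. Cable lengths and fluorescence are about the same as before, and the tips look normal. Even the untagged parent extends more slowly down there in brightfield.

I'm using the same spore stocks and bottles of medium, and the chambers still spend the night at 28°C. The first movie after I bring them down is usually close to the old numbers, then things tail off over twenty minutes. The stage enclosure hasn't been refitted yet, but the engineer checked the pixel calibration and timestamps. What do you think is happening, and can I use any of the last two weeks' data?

Your chambers are almost certainly cooling on the unenclosed stage. They arrive near 28°C, give one roughly normal movie, then settle to basement temperature over twenty minutes. A fall of five or six degrees could readily cost a third of the rate. The slow parent in brightfield argues against the labels or laser damage, and cable lengths can stay the same if assembly and disassembly slow together.

To confirm it, put a fine thermocouple in a dummy chamber, carry it down as usual and log it for thirty minutes with the objective in contact. Then warm a real sample back to 28°C on the stage. Recovery to about 0.45 or 0.55 µm/s would settle it. If it stays slow at a measured 28°C, check for evaporation under an air vent and keep the chamber lidded and humidified.

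Get the enclosure refitted and prewarm it for at least an hour or two. Meanwhile, borrow a stage-top heater, ideally with an objective heater, because an immersion lens draws heat from exactly where you're imaging. Carry chambers in an insulated box with a bottle of 28°C water, and allow 15 to 20 minutes on the warm stage. If you can't get heating, let everything equilibrate to the room, record the temperature and run controls alongside.

Keep the two weeks' data, but don't pool the rates with September's or rescale them, since you don't know each movie's temperature. Plot rate against time since the session's first movie. Comparisons on the plateau, between strains imaged on the same day, are usable if reported as ambient temperature. Those made during the decline are confounded by imaging order, and even the first movies are only supporting evidence. Lengths and localisation are probably fine with the conditions stated. I'd repeat any rates you want to quote at 28°C, along with anything involving a heat- or cold-sensitive mutant.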